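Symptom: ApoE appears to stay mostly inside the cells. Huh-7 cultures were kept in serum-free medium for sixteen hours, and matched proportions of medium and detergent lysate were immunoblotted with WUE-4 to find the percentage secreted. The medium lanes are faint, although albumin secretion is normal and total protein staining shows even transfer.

Secreted ApoE can be more sialylated than cellular ApoE, and WUE-4 reads sialylated forms poorly, so faint lanes need not mean retention. Boiling does not help. Before adding SDS, treat aliquots of both medium and lysate with neuraminidase for an hour at 37°C, alongside enzyme-free duplicates. Run everything on one gel and confirm that the upper bands collapse. Calculate percentage secreted as 100 × M / (M + C), using digested medium and cell signals scaled to the entire dish. A larger fold increase in medium than in lysate after digestion confirms the original underestimate.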